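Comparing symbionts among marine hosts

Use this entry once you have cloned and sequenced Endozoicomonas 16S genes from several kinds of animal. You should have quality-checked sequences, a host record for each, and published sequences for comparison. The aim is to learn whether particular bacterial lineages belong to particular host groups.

1. Align individual 16S copies from complete genomes and mark recurring within-strain differences. These define copy types, which a pooled tree can misrepresent as separate symbionts.
2. Classify your sequences and the published ones at those positions, shelving ambiguous cases. Databases contain mixed types too.
3. Analyze one type at a time, so that uneven copy sampling cannot mimic host preference. Choosing the dominant type may exclude about a third of sequences.
4. Interpret only clades shared by maximum-likelihood, parsimony and Bayesian trees, because around two-thirds of splits can differ even after filtering.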